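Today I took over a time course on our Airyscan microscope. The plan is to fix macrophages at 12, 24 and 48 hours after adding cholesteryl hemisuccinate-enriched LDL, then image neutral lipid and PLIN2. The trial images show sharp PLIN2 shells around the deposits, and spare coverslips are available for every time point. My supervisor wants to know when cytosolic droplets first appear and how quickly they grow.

A rushed growth curve could record swelling endolysosomes as growing droplets. With this cargo, PLIN2 can surround trapped lipid, and sharper images of PLIN2 alone cannot identify the enclosing membrane. I will co-stain the spares for LAMP-2 and profile each shell in one plane, using acetylated LDL droplets to set a threshold that leaves them negative. Lipid flanked by LAMP-2 peaks counts as endolysosomal. Only PLIN2-positive deposits lacking that ring enter my curve. Other labs' experience is mixed, so I will check for double labeling at every time point.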